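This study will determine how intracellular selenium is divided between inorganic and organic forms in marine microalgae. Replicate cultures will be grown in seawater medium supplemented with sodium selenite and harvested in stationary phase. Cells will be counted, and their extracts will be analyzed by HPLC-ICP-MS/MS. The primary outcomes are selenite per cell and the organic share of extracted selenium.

Because saline alone can leave surface-bound selenite that would be scored as intracellular, cells will receive three centrifugal washes containing phosphate. Each will use ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5. Pellets will then be frozen in liquid nitrogen.

As few species have been tested, we will compare one, two and three washes, with and without phosphate, on a pooled culture. Success will mean that extract selenite per cell levels off while organic peaks hold steady. Clean rinses will not suffice, since bound selenite may never enter them.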